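When you check organelle import by immunoblotting a purified fraction, a faint band can make you discard a construct that works. In Arabidopsis rosettes, a tagged protein ending in the peroxisomal targeting signal SKL can deliver its small RNA cargo to the peroxisomal fraction yet be barely detectable there, while remaining abundant in total extract. The band can be weak even with an antibody against the protein itself. This happens with the overexpressed viral RNA-binding protein P15 carrying a 2xFlag-2xHA tag and, more mildly, with HA-tagged P19.

One possible explanation is that the tag promotes degradation inside peroxisomes or export from them. Another is that only a small share of the fusion enters, enough for sensitive RNA probes to detect its cargo but too little for a strong protein band. Untagged P15 with its native targeting signal is readily detected in peroxisomes. The tag is a possible reason for that difference but not an established one. Running tagged and untagged versions side by side, with the same signal, loading and antibody, will settle whether the tag matters.

Whatever the cause, test delivery through the cargo.

1. Purify peroxisomes in parallel from lines expressing the fusion with and without SKL. Use 20 g of unfrozen rosettes per sample, harvested after 16–20 hours in the dark. Check that both preparations contain similar amounts of the peroxisomal marker hydroxypyruvate reductase.
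2. Probe both preparations for a known cargo that is present in total RNA from both lines. Cargo that appears in the peroxisomal fraction only with SKL shows targeting-dependent delivery.
3. Load more peroxisomal protein to detect the fusion than to detect the marker, choosing the amount with a loading series. The fusion may still be hard to see.
4. If you need a stronger band, run the tagged and untagged comparison. If the untagged band is stronger, removing the tag is the first thing to try.

Don't assume that this behavior carries over to other tags, resident enzymes, native expression levels, other kinds of cargo or other species.

Ordinary blots remain right for confirming expression in total extract and detecting the resident marker. A peroxisomal band that appears only with SKL is still good evidence of targeting, and HA fusions can give one. A missing band alone is no evidence of hidden import.

If the band is clear and depends on SKL, the usual blot is enough. If it is faint but cargo arrives only with SKL, keep the line. If you detect neither protein nor cargo, treat import as unproven.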